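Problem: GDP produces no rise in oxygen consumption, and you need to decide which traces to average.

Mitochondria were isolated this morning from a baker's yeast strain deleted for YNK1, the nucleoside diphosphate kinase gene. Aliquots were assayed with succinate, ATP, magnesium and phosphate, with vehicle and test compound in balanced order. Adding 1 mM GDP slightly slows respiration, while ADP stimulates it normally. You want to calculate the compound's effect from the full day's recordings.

Assessment: The day's opening trace needs separate handling when fresh yeast mitochondria can use ATP and GDP to generate ADP and then phosphorylate it. Stimulation can then be about 2.3-fold once and about 1.25-fold for hours afterward. Since alternating treatments cannot offset that drop, comparisons must wait until consecutive controls agree.

Your strain lacks the kinase that generates the ADP, so there is no large initial stimulation to lose. A modest slowing, on the order of 10–15%, is consistent with the enzyme's absence. The normal response to added ADP indicates that phosphorylation is working.

Action: Keep every technically sound recording, including the earliest. No preliminary GDP run or settling period is required. For each recording, take the rate after GDP minus the rate before it, retaining the negative sign. Compare the mean for the compound with the mean for vehicle, and give the scatter of each. Inspect the controls for ordinary drift, as in any respiration experiment, and confirm any difference in further isolations.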